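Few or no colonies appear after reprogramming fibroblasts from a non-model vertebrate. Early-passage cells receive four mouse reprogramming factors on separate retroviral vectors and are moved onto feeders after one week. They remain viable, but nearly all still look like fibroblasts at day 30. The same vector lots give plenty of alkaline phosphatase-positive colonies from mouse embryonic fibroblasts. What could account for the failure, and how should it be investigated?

My first suspect is poor delivery, since success in mouse cells says little about infection of another species. Check the envelope first: ecotropic virus, such as that from Plat-E cells, is essentially limited to mouse and rat cells, so you would need to repackage with VSV-G.

Next, infect both species with GFP in the same backbone and envelope, and read at days four to seven. Even 30% transduction per vector gives only about 1% of cells all four factors, assuming independent infection. The result separates these possibilities:

- If GFP and vector DNA after passaging are both low, delivery is failing. Use concentrated VSV-G virus, 4 to 8 µg/mL polybrene and spinoculation at 800 × g for an hour. For reptile cells grown near 26 °C, where these vectors can work poorly, first try infecting at 37 °C for 12 to 20 hours, then return them to their usual temperature. Heat tolerance varies, so compare 30 °C and include uninfected wells. A polycistronic lentivector helps with both co-delivery and slow division.
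- If vector DNA is present but GFP is weak or fades, the viral promoter is probably inactive or silenced. Compare EF1a and CAG by electroporation, and switch to the better one.
- If most cells express GFP, and staining confirms the factors in your reprogramming wells, the cocktail is probably insufficient. Add NANOG and LIN28, then try human or species-matched factors. Check EdU incorporation too, because arrested cells can look viable. Lower oxygen or transient p53 suppression may help those.
- If compact patches appear and then regress, suspect the medium. Compare LIF, FGF2 at about 10 ng/mL, and both together, with 50 µg/mL ascorbate. Mouse LIF may work poorly in distant species.

For the next full attempt, aim for at least 70% reporter transduction, include mouse controls and keep plates for six to eight weeks, replenishing feeders. Score morphology and endogenous pluripotency transcripts as well as alkaline phosphatase, using primers that exclude the mouse transgenes.

If viral delivery stays poor, electroporate a polycistronic piggyBac construct. If good expression still produces nothing, try embryonic cells or another donor.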